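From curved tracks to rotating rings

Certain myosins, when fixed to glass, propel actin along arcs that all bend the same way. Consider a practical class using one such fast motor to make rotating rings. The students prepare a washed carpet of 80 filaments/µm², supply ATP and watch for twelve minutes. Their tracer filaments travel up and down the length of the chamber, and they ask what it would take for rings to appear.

The carpet must be thinner. Intuition favours abundant actin because rings grow from collisions, yet tightly packed filaments seem to keep one another aligned with the original flow. Even prolonged observation then yields only scattered rings. Near the threshold of collective motion, around 15 filaments/µm², rings can mature in about ten minutes. The class should bind approximately 2.4 µM actin, wash, and activate with ATP, estimating density as tracers per unit area divided by the labelled fraction. Because few densities have been explored, a short dilution series is a useful check.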